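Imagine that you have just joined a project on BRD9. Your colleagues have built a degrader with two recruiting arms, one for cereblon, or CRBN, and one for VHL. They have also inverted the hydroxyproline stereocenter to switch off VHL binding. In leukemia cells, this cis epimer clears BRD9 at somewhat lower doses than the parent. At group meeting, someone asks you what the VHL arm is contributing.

Look at the horizontal axis before you answer. It shows what was pipetted into the medium, whereas the ligases encounter only what is available inside the cell. One stereocenter can change that amount. And since the epimer still has a working cereblon arm, a larger internal dose can carry it past a parent that gets much of its power from VHL.

So leave the molecule alone and change the cell. Give the parent to wild-type cells and to matched VHL knockouts, and measure how potently and how quickly BRD9 disappears. What you lose, consistently across clones, is what VHL was adding.

Next, ask whether the epimer had a head start. Both compounds bind cereblon, so let them displace a cereblon tracer in living cells and in lysate, around your degradation time point. Divide the live IC50 by the lysed IC50. If they tie in lysate but the epimer's ratio is smaller, it probably enjoys better access. The evidence behind this explanation is still slim, so make that measurement for every new series.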